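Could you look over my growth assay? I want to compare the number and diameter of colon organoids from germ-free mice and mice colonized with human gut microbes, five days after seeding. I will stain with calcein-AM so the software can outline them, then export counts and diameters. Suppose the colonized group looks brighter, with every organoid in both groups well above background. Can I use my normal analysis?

Yes. Unequal brightness causes trouble when it is read as P-glycoprotein activity. Colonized-mouse colon organoids look brighter, suggesting less pumping, although the tissue has more of the pump. Since the signal also depends on esterases and apical-in organoids pump into their own lumen, that activity difference stays unknown.

You are measuring geometry, and every organoid stands clear of background, so the reason for the brightness doesn't matter. Outline the organoids, inspect the outlines as you normally would, summarize counts and diameters by mouse, and go ahead with the comparison.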